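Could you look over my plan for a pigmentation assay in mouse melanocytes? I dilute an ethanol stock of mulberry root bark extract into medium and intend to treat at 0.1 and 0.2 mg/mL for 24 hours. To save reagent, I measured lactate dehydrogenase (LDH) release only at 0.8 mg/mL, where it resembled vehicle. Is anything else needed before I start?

Test your working doses first. Damaging constituents may precipitate at 0.8 mg/mL, so lower doses could cause more leakage. Evidence for this is limited, so check your extract directly.

Run twofold dilutions from 0.8 to 0.0125 mg/mL for 24 hours at constant ethanol, with vehicle and full-lysis controls. Calculate release as 100 × (treated − vehicle) / (lysis − vehicle). Reading upward, accept only doses below the first exceeding 10%. Also measure the absorbance of cell-free mixtures before and after brief centrifugation. A percentage loss that grows with dose indicates precipitation.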